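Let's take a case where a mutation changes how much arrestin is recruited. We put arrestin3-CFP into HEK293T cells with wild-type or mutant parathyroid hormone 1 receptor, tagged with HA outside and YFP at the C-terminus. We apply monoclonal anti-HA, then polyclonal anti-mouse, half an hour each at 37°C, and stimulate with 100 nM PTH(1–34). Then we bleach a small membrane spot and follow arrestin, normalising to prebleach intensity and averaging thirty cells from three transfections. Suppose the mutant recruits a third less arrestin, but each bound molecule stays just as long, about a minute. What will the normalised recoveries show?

From the receptor's point of view, the first hour is spent being tethered to its neighbours by antibodies. This largely stops lateral diffusion, so fluorescence returns to a bleached spot mainly when bleached arrestin leaves and a fluorescent molecule arrives from the cytosol. With fast diffusion and steady occupancy, the dissociation rate sets the recovery, while prebleach normalisation divides out the number of bound molecules.

One concern is that an hour of antibody treatment at 37°C, followed by hormone, allows receptors to internalise. Loss before the bleach mainly reduces the available signal, and both constructs receive the same treatment. To distort the kinetics, receptors would have to leave the spot, or recruitment would have to keep rising, substantially within the few minutes of recovery. Extensively crosslinked surface receptors should be reasonably stable over that interval. Bleaching at a matched time after recruitment has levelled off, and checking that receptor YFP stays in place, addresses this.

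A second concern is that the spot also contains free arrestin, which recovers within seconds and makes up more of the signal when less is bound. As a rough illustration, a wild-type spot with 80 units bound and 20 free becomes 53 bound and about 20 free in the mutant. The fast fraction rises from 20% to about 27%. That gives a slightly larger initial step without changing the slow rate, and it would dominate only if membrane recruitment were barely above the cytosolic background.

The normalised recoveries should therefore nearly overlap. Both should have an exchange time constant of about a minute, corresponding to a half-time near 40 seconds, and reach similar plateaus. Fitting the fast diffusive step separately avoids mistaking a small early offset for faster dissociation. The mutant's one-third deficit will appear in the prebleach membrane arrestin signal per receptor, which the normalisation removes.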